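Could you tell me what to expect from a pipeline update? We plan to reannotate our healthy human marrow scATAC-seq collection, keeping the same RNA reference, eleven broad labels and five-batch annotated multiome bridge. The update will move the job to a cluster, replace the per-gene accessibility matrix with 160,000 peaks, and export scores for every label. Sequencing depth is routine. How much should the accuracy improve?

One of those changes spreads each cell's limited evidence over many more columns. Finer resolution helps only when there are enough observations to fill it in. Otherwise most entries are blank, and the added detail may bring more sampling noise than information.

Moving to peaks gives you distal enhancers, but any single cell will show very few of them. For broad marrow types, I would expect accuracy to fall. If you assume that the newer pipeline is better, you could mistake fresh errors for corrections.

Gene activity scores, which your per-gene matrix already provides, tend to outperform peaks here even though the bridge doesn't require shared features. Sparsity is probably why. The evidence is slim, and deeper data or better peak selection might reverse the ranking.

Make the other two changes, but retain gene activity, conventionally the gene body plus 2 kb upstream, calculated and normalized the same way in bridge and query. To give peaks a fair hearing, put both label sets into common categories and make each batch the bridge once, predicting the remaining four without their RNA. Adopt peaks only if they lower the error averaged equally over the eleven types.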